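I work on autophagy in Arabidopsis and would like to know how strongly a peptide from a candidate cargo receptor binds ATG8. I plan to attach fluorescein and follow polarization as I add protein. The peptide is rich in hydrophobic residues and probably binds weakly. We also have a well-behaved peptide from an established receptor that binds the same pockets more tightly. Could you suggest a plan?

Your candidate need not carry the dye. A weak tracer demands much more protein, and labeling is known from practice to make some peptides insoluble. If yours performs poorly, label the established receptor's peptide, check its solubility, and measure its affinity. At half-maximal binding, titrate in your unlabeled candidate. The approach is established for yeast Mif2 and Ame1, so validate it on ATG8: your candidate must lower polarization sigmoidally while a nonbinder does not. Then fit a competition model for an approximate affinity, keeping the candidate as your positive control.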